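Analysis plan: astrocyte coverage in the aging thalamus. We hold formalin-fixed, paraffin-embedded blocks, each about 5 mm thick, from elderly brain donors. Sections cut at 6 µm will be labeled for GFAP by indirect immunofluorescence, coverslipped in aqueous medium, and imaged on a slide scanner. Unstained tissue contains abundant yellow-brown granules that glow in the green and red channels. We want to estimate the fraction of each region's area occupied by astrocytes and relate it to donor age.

The granules are probably lipofuscin, which would inflate the measured area. The usual remedy is copper sulfate after immunostaining. That order becomes a problem when blocks several millimeters thick are labeled whole and solvent-cleared, because it then suppresses specific signal along with background. Such blocks need copper before any antibody. Our staining will be done on 6 µm sections in aqueous mounts, where the loss is usually modest, so we will quench after staining as usual.

1. We will deparaffinize and rehydrate the sections, then perform the antigen retrieval recommended for the antibody.
2. We will block, incubate with primary antibody overnight at 4°C, wash, apply the fluorescent secondary, and wash again.
3. After a brief water rinse, slides will go into 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, at room temperature in darkness. We will start with ten minutes and extend this in the pilot only if the granules stay bright.
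4. We will rinse in water, wash in PBS, and coverslip.
5. We will scan every slide with the same illumination and exposure.
6. We will set a threshold from quenched no-primary controls, divide GFAP-positive area by tissue area, and regress that fraction on age, using one value per donor for each region.

Results with copper vary between laboratories, so the pilot will include adjacent sections with and without treatment, each with a no-primary control. We will measure background and background-subtracted GFAP intensity separately under identical settings. The shortest incubation that brings pigment below threshold while leaving fine processes detectable will then be used for all donors.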